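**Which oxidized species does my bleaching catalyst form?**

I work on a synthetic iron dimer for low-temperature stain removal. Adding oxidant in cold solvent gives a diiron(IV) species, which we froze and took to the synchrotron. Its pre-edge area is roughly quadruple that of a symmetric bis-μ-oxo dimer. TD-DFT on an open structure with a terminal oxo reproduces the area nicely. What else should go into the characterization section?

**Best answer**

You need an Fe–Fe distance and a Mössbauer spectrum, because a closed structure might reproduce that area equally well. When both bridges sit close to one iron and far from the other, increased 3d–4p mixing can give something like a fourfold gain with no terminal oxo. That estimate derives from a single enzyme model, so test it with your own ligand and spin state.

Optimize even and uneven closed dimers alongside your open one, trying different terminal protonation states and hydrogen bonds to solvent. Then fit the EXAFS. As a rough guide, closed cores have irons 2.8–3.0 Å apart, while open ones reach 3.2 Å or beyond, but use your recalculated values.

Next, simulate the Mössbauer pattern for every candidate. Take both isomer shifts from the calculation, trusting them to about 0.1 mm/s, and take the quadrupole splitting from experiment. Strongly uneven bridges should separate the shifts well beyond that error, making one sharp doublet hard to explain. A pair of doublets can arise from either topology.

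A long distance plus similar irons would back your proposal. Until then, say only that at least one iron site is strongly distorted.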